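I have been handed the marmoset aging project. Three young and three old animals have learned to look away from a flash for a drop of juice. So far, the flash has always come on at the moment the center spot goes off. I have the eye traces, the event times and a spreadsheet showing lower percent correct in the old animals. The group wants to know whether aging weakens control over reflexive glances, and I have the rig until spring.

I can't answer that from the spreadsheet. An old animal could score lower because the flash pulls harder, because it forgets the rule, or because it moves sooner. I need accuracy as a function of raw processing time, which is saccade onset minus cue onset.

My biggest job is getting enough early saccades. In macaques, capture peaks near 100 ms, and with timing like ours nearly all responses come after 150 ms. If our animals do likewise, the existing files will give me little beyond the plateau.

I'll require about a second of fixation, then turn off the spot as permission to move, even if no cue has appeared. The cue will flash for 100 ms. I'll mix 100 ms gaps and occasional 200 ms gaps unpredictably with zero-gap and overlap trials, piloting until processing times span 0–300 ms with plenty at 70–170 ms. Once performance is stable, I'll need several thousand trials per animal. Fast guesses stay in, since they establish chance.

First saccades within 45° of the goal count as correct, those within 45° of the flash count as errors, and the rest get reported separately. Pooling timing conditions, I'll plot correct / (correct + errors) in sliding 30 ms bins for each animal. Then I'll fit the maximum of two sigmoids, one falling from 0.5 and one rising.

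My primary score is recovery time, where the rising curve reaches 75%. Capture is the mean of max(0, 0.5 − accuracy) over one fixed early window. Lapse rate is one minus plateau accuracy. If the old animals are still improving at 300 ms, I must sample later, or I'll mistake slow recovery for lapses.

I'll bootstrap trials for intervals, try other angular windows and see whether animals within each group agree. Results are mixed across labs, and marmosets may differ from macaques, so I need to see a chance baseline and a well-sampled dip in our own curves before trusting these scores.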